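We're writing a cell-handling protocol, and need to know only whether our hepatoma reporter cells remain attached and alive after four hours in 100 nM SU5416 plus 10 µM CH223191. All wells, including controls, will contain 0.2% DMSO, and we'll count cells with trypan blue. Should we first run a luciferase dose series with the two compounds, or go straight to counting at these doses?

Most people would ask about solvent toxicity, but your DMSO is matched throughout.

Pairing an activator with a blocker raises a different concern, since antagonists don't stop all ligands equally. This misleads whenever a conclusion assumes that the receptor was off. In hepatoma reporters, SU5416 can keep most of its activity despite CH223191, for unknown reasons, and so seem independent of the aryl hydrocarbon receptor that it actually needs. Labs' results are mixed, so before making any claim about mechanism you would check blockade and test receptor-deficient cells.

You, however, are asking only whether cells tolerate this mixture. The receptor may well stay active, but the count answers your question either way. Go straight to counting. Compare the mixture with vehicle at four hours in independent cultures, recording attached cells and the fraction that excludes dye.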